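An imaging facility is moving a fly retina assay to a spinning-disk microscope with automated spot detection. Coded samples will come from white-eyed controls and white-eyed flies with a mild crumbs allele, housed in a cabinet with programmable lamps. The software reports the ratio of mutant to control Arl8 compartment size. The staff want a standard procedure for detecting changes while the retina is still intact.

First set the cabinet to 2,100–2,500 lux for 12 hours daily, with dark nights, for five days.

This follows from the ratio, R = mutant size / control size. Mutant enlargement requires light, so dimness should pull R toward one on any microscope. Constant light makes controls cluster, also pulling R toward one. Separation therefore calls for bright days with dark nights, which this mutant's retina tolerates for ten days.

The minimum brightness is unknown, so verify that your lamps produce Arl8 rows in controls. For other mutants, pilot exposure and inspect rhabdomeres, since some degenerate despite dark nights.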